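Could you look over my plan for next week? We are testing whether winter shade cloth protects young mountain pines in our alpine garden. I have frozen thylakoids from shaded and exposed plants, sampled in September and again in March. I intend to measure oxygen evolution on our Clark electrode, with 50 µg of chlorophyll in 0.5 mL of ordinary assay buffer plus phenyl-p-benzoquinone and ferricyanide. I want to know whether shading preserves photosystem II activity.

Make one important change: start every run at zero oxygen. Pine thylakoids can consume oxygen under illumination despite your acceptors, and cold acclimation strengthens this. In air, your March traces could run backwards, and a difference in uptake could pass for protection by the cloth. Subtracting dark rates will not help.

Use 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide at 10–12 °C. Close the calibrated chamber and pass nitrogen through a needle until it reads zero. Inject your sample in darkness, then carry on bubbling for the 8–10 seconds or so needed to clear the oxygen it brings. Once back at zero, stop the gas, seal without bubbles and give 60 seconds of light at once.

Fit the early straight stretch, as the oxygen produced can refuel uptake. With your amounts, multiplying the drift-corrected slope in nmol/mL/min by 0.6 gives µmol O₂/mg chlorophyll/hour. Present rates and 60-second yields as net values.

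This approach rests on limited work in Scots pine, so first compare purged and aerated aliquots of your species. Lower aerated traces would confirm the interference.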